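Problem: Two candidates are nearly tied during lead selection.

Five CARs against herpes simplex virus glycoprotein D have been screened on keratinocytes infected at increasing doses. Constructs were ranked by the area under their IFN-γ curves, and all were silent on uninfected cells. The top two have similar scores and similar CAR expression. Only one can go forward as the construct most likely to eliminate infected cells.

Check first: The ranking may reward the wrong property. Glycoprotein D sits on free virions, which accumulate with infection dose and may activate a CAR directly. A construct that responds strongly to particles could outscore a better killer while remaining silent on uninfected cells. Too little is known to predict which constructs will do this.

Action: Retest all five without keratinocytes. Use 50,000 T cells per well, purified virions at zero and 0.5–8 infectious units per cell, and a 24-hour harvest. Include an irrelevant CAR, non-transduced cells and anti-CD3/CD28 stimulation. A virion response restricted to glycoprotein D CARs indicates particle recognition. Compare these wells with cocultures at equal supernatant genome counts, measured by qPCR, to see whether particles could explain each score. Do not rerank on subtracted values, as the stimuli may combine non-additively.

Decision: Confirm glycoprotein D on unpermeabilised targets, then choose on lysis of infected cells above that seen with control T cells. Lower viral yield is no substitute, because cytokines can reduce it without killing. Record the original scores as responses to cellular antigen, particle antigen or both.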